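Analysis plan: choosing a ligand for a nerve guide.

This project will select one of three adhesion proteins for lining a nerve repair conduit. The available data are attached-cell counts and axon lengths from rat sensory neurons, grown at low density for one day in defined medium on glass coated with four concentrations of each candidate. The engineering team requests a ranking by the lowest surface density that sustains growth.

Growth on coated glass includes a background, apparently from cell-shed proteins, that can make unequal candidates look equivalent. Ranking will therefore use new cultures on hexagonal gold nanodot arrays, with polyethylene glycol blocking the intervening glass. Each ectodomain will bind nickel-loaded thiol-nitrilotriacetic acid through a membrane-proximal His tag. We will widen the spacing from 30 nm until growth fails, then rank by the lowest effective density, calculated as 1.155 × 10⁶/d² per µm² (d in nanometers, one protein per dot). Because reports of masking are mixed, we will measure it on uncoated glass. Passivated blanks must remain empty throughout.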